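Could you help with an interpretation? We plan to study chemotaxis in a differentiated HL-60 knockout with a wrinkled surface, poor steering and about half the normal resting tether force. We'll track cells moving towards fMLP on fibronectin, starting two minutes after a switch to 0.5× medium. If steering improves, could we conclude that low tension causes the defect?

Your argument uses the recovery of a behaviour as proof that a force was restored. But inflating something that has material to spare may change its shape while leaving it as slack as before.

Those wrinkles could be the spare material. Neutrophils carry enough to roughly double their apparent area, and your shock asks for an increase of about 60% at most. Better steering might come from altered curvature, shape or osmotic side effects, and tension would get the credit.

So the rescue alone wouldn't support your conclusion. Neutrophil-like cells can swell to almost twice their volume without tether force detectably rising, even when it starts low, probably because folds feed out membrane. In cells with impaired branched actin, Rac polarity can partly recover while the force stays down. Other groups' results are mixed, so test your own line.

Take before-and-after tether readings from individual knockout cells, matching the coating and timing of the tracking assay, and include an isotonic sham. Keep tension as an explanation for the rescue only if force increases. If it doesn't, try confinement in isotonic medium, which should also improve steering if deformation is what helps.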